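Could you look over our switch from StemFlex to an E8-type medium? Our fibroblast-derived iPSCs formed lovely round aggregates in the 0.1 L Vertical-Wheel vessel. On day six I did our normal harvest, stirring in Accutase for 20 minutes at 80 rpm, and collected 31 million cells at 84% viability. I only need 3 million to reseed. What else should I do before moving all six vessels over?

Find out how many cells were there before harvest. In a new medium, stirred digestion can destroy half the culture and still give your viability, because lysed cells go uncounted.

Grow one spare vessel beside StemFlex controls. At each harvest, take 3 mL while the aggregates are fully suspended, and note the volume left. Pellet the sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking every five minutes and pipetting only at the end. Average three counts and divide by three for the concentration step.

Multiply that density by the volume left, then divide your total harvest by the result. Replicate StemFlex harvests set the acceptable range. Watch for stringy debris too.

A large shortfall at equal enzyme time points to shear, though that explanation is unproven. Slower stirring, gentle external dissociation, and a Pluronic concentration series during culture are untested options worth comparing.

Keep StemFlex until recovery, expansion, and morphology hold for at least three consecutive vessel passages using your final harvest procedure.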